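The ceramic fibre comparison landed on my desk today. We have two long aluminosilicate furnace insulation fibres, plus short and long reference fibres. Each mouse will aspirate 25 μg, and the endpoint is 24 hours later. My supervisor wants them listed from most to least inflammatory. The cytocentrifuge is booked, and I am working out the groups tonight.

Ordinarily I would sort the groups by lavage granulocytes, but that assumes cells wash out equally well from every lung. Long fibres can produce aggregates and congestion that may hold cells back, enough to put the more damaging fibre lower on my list.

So each group, vehicle included, needs extra mice for histology, with the same dose and endpoint. Their lungs stay unwashed. I'll instil 10% formalin, embed the lobes flat and stain 4 μm sections with haematoxylin and eosin. Because lesions are patchy, I need every lobe. Someone else can code the slides before I grade infiltrates, early granulomas and interstitial thickening on a scale written beforehand.

Then I'll set those grades beside total cells × granulocyte fraction. Matching orders can go straight into the report. If a fibre gives badly affected tissue and a middling count, I'll show both and mark it unresolved. If the long reference shows up only on slides, I won't trust the lavage order at all. Nobody knows how often or how far counts fall short, so I can't adjust them numerically.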